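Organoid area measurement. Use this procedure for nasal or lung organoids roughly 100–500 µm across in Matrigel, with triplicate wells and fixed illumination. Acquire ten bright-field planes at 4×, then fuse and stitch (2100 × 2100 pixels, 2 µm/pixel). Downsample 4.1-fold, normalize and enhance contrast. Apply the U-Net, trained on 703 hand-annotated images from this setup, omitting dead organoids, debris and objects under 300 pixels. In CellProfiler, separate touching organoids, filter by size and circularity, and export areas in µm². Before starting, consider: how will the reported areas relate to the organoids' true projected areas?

If these areas came out wrong despite agreeing across triplicates, the cause would be something shared by every well, so I would look at boundary placement and the conversion from pixels.

After downsampling, each pixel spans about 8.2 µm, making your organoids roughly 12 to 61 pixels across. Could the network misplace unstained edges enough to lose the relationship with true area? A consistent half-pixel error in radius would change area by roughly 16% at 100 µm and 3% at 500 µm. That matters for subtle comparisons among the smallest organoids, but your size range spans 25-fold in area. Scrambling it would take erratic errors of several pixels. Organoids generally have clear bright-field rims, and the network was trained on 703 annotated images from this same setup, so errors that large are unlikely outside occasional overlaps.

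The other shared step is keeping track of which pixel grid is in use. Applying 2 µm/pixel to downsampled masks would understate every area about 17-fold, although that would be obvious from the implausibly small organoids. The 300-pixel cutoff is quieter. It corresponds to a diameter of about 39 µm in the original image, but about 160 µm after downsampling, where it would remove your smallest organoids without altering the areas of the rest. It reads as a debris threshold for the full-resolution annotations, and nothing here indicates that it has been misapplied.

I expect the reported areas to track true projected areas closely and roughly one to one, much as manual tracing would. As a rough estimate, individual errors will be a few percent for large organoids and 10–20% for the smallest. Go ahead, using 4 µm² per pixel for masks restored to full size or about 67 µm² for downsampled masks, with the cutoff equivalent to 1,200 µm².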